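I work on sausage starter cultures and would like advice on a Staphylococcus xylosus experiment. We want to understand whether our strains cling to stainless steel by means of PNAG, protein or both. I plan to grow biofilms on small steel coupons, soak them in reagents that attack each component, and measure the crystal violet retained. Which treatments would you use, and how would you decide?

The customary choice is periodate plus proteinase K, with removal by the protease alone read as a protein-only matrix. Its flaw is that surviving periodate doesn't rule out PNAG. Some clinical S. epidermidis biofilms in tryptic soy broth withstand it while depending on PNAG, sometimes together with protein, and a good positive control won't reveal this. Other labs find no resistance, and the effect can't be assumed for S. xylosus on steel, so test it on your coupons.

Submerge washed replicates in dispersin B, a PNAG-cleaving enzyme, at 20 µg/ml for 30 minutes at 30°C. Soak others in 10 mM periodate or 100 µg/ml proteinase K for two hours at 37°C. Include sterile steel blanks, ATCC 35984 and a PNAG-independent biofilm. Judge each treatment against strongly stained coupons soaked in its own buffer, counting only losses beyond replicate variation.

Conclude that a strain needs PNAG if dispersin B removes biofilm, and both components if the protease does too. Switch to periodate for routine work only with strains that it and dispersin B both detach.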